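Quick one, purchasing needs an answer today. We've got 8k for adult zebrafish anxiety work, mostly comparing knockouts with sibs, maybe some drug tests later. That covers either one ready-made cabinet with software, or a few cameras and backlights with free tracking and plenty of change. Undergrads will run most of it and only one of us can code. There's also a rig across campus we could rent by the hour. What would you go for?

I'd buy the cameras and backlights. Tracking one adult fish against a bright background is easy for free software, and filming several tanks at once lets you run knockouts and sibs side by side, which will matter even more when you add drug doses.

As a rough budget, I'd give purchasing this:

- Allow 1,500 for two monochrome USB cameras with lenses and infrared-pass filters. You need about 1080p, 30 frames per second and manual exposure.
- Allow 700 for diffuse 850 nm backlights and dimmable white overhead lighting.
- Allow 1,000 for rigid mounts, removable black screens and a cover, dividers and identical narrow tanks of about 1.5 litres, plus a light/dark box.
- Allow 1,800 for a computer and backed-up storage.

That covers four tanks at a time and leaves about 3,000 for spares or towards commercial software if you need it.

Removable screens let you test each line both enclosed and exposed to the room. In shoals, enclosure can hide one mutant's bottom-dwelling, probably by offering shelter, and reveal another's surface-dwelling, while wild types barely change. How widely this applies is uncertain, but it's cheap to check.

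The main risk is depending on your one coder. Choose a tracker with a graphical interface, such as ToxTrac or AnimalTA, and allow two to four weeks for setup. Bolt the mounts down, lock the settings and write a one-page protocol covering both arrangements, so that students only set the screens, load fish, enter a blinded ID and record for six minutes. Check a dozen videos against hand scoring, then have an undergrad run a whole session unaided. Keep the raw videos so you can always retrack them.

The cabinet is the better choice if your coder can't spare those weeks or is leaving within the year. In that case, get written confirmation that it films adults from the side, handles several tanks, can also record a tank outside the cabinet, exports raw data and has no recurring fees beyond your budget.

Renting wins only if you expect just one or two experiments. Carrying fish across campus affects the very behaviour you're measuring, so you would want to house them there for a week beforehand, and biosecurity rules may prevent their return.

When ordering today, specify cameras without an infrared-blocking filter, or they won't see your backlights.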